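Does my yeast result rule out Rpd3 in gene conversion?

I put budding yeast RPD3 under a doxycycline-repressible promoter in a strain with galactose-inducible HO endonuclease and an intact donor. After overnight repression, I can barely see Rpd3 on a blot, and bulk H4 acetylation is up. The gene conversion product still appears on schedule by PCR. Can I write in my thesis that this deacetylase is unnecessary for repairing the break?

Measure Rpd3 and H4 acetylation next to the HO site, across the whole repair period, before you write that. Your blots describe the cell as a whole. One break may need so little enzyme that leaky expression supplies it, with recruitment only weakened or postponed.

1. Grow repressed cells alongside a control with the native RPD3 promoter, giving both the same doxycycline and sugar changes. Use that control to choose sampling times, since handling may shift recruitment.

2. Fix cells before galactose, at the end of induction, and repeatedly until product formation levels off. Keep the late samples, because an early one alone can miss delayed arrival. Take blot and repair PCR aliquots from the same flasks.

3. Do ChIP for Rpd3, acetylated H4, total histone, and IgG, with the same antibodies for both strains. Place both primers on one side of the cut in unique DNA, so that broken molecules count. Amplify a distant locus too.

4. Convert to percent input. At each time, residual occupancy = (repressed signal − its IgG) / (control signal − its IgG). Skip times when the control is not clearly above background.

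5. Compare with uncut cells to identify recruitment, and confirm similar cutting in both strains. Divide acetylation by total histone, since nucleosome loss can resemble deacetylation.

6. Read the two curves together. Effective depletion should hold Rpd3 near background and acetylation high throughout. Late Rpd3 with declining acetylation suggests working enzyme remains.

If Rpd3 still arrives, or you cannot do the ChIP, write that conversion was unchanged at the depletion achieved and the requirement is unresolved. Then repeat the local checks in a deletion or degron strain. Say "unnecessary" only if conversion stays normal with local function suppressed.

This caution rests on semiquantitative ChIP at one engineered locus, so there is no established cutoff to borrow. Your own curves must show whether it applies in yeast.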